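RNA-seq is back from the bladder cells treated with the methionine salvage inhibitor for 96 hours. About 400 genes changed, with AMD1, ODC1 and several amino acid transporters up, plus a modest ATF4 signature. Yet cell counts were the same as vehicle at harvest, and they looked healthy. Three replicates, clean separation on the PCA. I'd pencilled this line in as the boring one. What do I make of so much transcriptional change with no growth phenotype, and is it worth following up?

Your cells are most likely compensating, at least for now, and that deserves one focused follow-up. AMD1 and ODC1 suggest strain on polyamine synthesis, while ATF4 and the transporters suggest mild amino acid stress. Standard medium has 100 to 200 µM methionine, so salvage may simply be dispensable. A delayed effect is also quite possible, and vehicle cultures reaching confluence could hide a difference. With MTAP inhibitors, prostate lines can look untouched at four days yet be strongly inhibited by day 12, though bladder cells may differ.

I'd take it in this order:

1. Treat for at least 12 days, refreshing medium and drug every two days and splitting before confluence. Diverging cumulative doublings would reveal a delayed or masked effect. If your target is MTAP, run this with and without 20 µM MTA, including MTA alone, since the response often depends on supplied MTA.
2. Alongside that, grow cells with and without inhibitor in 100, 30, 10 and 3 µM methionine, using dialysed serum. Sensitivity that appears only at low methionine would show that the medium was protecting them.
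3. Measure MTA, SAM and polyamines at 24 and 96 hours. If your target is MTAP, MTA should rise, so sample the medium too, as cells export it. AMD1 and ODC1 are heavily regulated after transcription, so RNA alone won't establish flux.
4. Cross an inhibitor titration with DFMO, at roughly 0.05 to 1 mM, to see whether the cells now depend on increased polyamine synthesis.

If growth holds through the full course and the metabolites confirm inhibition, keep this line as your resistant comparator. If the metabolites don't move, check the signature with a second inhibitor or a knockdown, since ATF4 activation is also a common off-target response.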